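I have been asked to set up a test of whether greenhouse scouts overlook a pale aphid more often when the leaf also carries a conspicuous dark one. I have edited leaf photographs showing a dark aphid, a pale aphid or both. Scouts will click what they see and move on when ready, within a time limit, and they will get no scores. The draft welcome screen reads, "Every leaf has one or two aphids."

That sentence has to go. Promised an aphid, scouts will hunt until they find one, then feel free to leave. Lone aphids get found more often, while finding both hardly improves. My measure is P(dark found alone) × P(pale found alone) − P(both found), so the higher baseline would pass for a larger second-aphid deficit. Without feedback, I can't expect practice to erase that. I'll write, "A leaf may have zero, one or two aphids," remove the promise everywhere else, allow moving on without clicking, and add clean leaves to keep it honest.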